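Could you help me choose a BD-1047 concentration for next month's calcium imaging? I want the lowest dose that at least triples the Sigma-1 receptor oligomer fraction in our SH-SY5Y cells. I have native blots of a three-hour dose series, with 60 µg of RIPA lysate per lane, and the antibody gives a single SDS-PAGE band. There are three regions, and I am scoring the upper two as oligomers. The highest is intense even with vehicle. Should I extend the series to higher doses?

Rescore before raising the dose. Your highest region is probably non-specific, which a single SDS-PAGE band cannot exclude. Counting it can inflate the baseline until tripling becomes mathematically impossible.

Use middle/(middle + lower) for each lane, and check that BD-1047 drains the lower protomer region while filling the middle oligomer region. This assignment has limited evidence behind it, so blot knockout and parental lysates together at 25 and 60 µg. Background should survive the knockout and weaken with less protein, while both receptor regions should disappear in the knockout. Then choose your dose from the corrected curve.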